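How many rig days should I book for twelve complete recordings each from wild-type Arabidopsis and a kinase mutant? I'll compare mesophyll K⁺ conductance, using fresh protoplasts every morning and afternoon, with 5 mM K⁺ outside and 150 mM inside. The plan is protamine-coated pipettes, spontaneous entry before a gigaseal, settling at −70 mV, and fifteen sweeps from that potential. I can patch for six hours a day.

Best answer: People usually warn about protoplasts ageing over a long session, but your twice-daily preparations cover that. Your estimate depends more on how many cells get through the long stretches when nothing is being measured. Whenever a delicate specimen is parked at a setting inherited from a sturdier arrangement, the parking itself may determine the yield, and booking more time just repeats the losses.

You would be parking cells that have no gigaseal at −70 mV, a setting inherited from cells that do. In Arabidopsis leaf protoplasts this often leads to an inward current that builds until the cell is gone. Your booking could run out with both groups incomplete, and the survivors might not be typical. There is no established explanation, and the advice comes from one lab without survival figures, so I can't give you a failure rate.

Change the hold before you fix the calendar. Dial in a 0 mV command before touching each cell, and leave it there while the current drops and flattens, which usually takes no more than ten minutes. Accept that K⁺ channels will be open, and skip ordinary leak subtraction. Test input resistance and access with small steps before committing to a cell. Allowing for setup, settling and sweeps, budget half an hour per attempt. That makes two days the minimum if every attempt succeeds, so use a pilot day to find your real yield and scale up. On that day and all later ones, keep both genotypes at 0 mV during settling and for 20–30 seconds between sweeps.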